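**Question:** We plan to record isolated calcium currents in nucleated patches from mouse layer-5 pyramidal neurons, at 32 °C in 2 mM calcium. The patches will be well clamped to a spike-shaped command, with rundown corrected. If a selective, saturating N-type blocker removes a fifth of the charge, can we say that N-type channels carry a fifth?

**Best answer:** You're measuring by subtraction, which misleads when a drug also moves something else that feeds the signal. Fucoidan, for example, blocks macrophage uptake receptors but can boost particle uptake for unknown reasons, hiding its own blockade.

For selective calcium channel block, the danger requires a spike that is free to change. In these neurons' unclamped proximal dendrites, N-type block can reduce BK potassium channel activation, widen the spike and raise calcium. Reports are mixed, so those experiments need a local voltage check.

Your amplifier, however, imposes the same waveform before and after the drug. Calculate 1 − drug/control, and report that N-type channels carry about a fifth of the charge in these patches under that command.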